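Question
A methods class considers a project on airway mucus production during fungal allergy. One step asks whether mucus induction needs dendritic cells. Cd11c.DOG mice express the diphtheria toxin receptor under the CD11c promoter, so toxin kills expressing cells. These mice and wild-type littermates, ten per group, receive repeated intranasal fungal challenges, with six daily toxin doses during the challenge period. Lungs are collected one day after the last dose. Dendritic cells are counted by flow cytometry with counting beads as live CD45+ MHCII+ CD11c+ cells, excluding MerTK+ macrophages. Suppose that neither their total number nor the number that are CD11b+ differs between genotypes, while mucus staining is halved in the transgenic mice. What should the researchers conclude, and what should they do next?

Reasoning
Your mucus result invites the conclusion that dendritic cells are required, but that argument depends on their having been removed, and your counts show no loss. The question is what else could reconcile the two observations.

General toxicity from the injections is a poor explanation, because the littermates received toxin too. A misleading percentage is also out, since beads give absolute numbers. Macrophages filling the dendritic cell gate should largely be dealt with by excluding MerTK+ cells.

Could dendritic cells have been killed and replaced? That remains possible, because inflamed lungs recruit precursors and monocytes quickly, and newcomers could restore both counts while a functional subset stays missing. Would either of your counts notice such an exchange? Inflammatory dendritic cells express MHCII and CD11c, and those with little MerTK pass your macrophage exclusion. They also express CD11b, so they share that narrower gate with conventional type 2 dendritic cells. Each count is therefore a sum of populations that could move in opposite directions. With fungal challenges continually driving recruitment, gains could hide losses even shortly after a dose, so sampling the same gates earlier would not settle it.

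You should conclude that depletion may well have worked, and that the need for dendritic cells remains open. The flat totals justify neither more toxin nor calling the mucus effect independent of these cells.

Next, repeat the same regimen and endpoint with a panel that separates XCR1+ conventional cells, CD26-high CD11b+ conventional cells including their CD301b+ subset, and CD26-low CD64+ inflammatory cells. Compare absolute numbers with those in challenged, toxin-treated littermates. I expect the conventional subsets to fall while inflammatory cells rise, and would suspect failed depletion only if the conventional subsets persist. Count alveolar macrophages as well, since they are rich in CD11c and probably die too. If both are lost, assigning the mucus effect to dendritic cells will need a more selective depletion.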